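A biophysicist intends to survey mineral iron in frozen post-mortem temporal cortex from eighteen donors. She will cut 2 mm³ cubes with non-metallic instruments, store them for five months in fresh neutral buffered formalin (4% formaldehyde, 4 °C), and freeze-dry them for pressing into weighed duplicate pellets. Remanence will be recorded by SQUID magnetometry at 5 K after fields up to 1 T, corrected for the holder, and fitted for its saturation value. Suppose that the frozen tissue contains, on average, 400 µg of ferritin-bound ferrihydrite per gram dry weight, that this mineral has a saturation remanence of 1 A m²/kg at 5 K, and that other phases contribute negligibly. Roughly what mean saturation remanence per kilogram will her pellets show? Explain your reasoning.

At 5 K, the ferrihydrite cores of ferritin are magnetically blocked, so they retain a moment when the field is removed. Their contributions add, making the tissue's saturation remanence the mineral's mass fraction multiplied by its specific remanence. Freeze-drying puts the pellets on the same dry-weight basis as the stated concentration, and 400 µg/g is a mass fraction of 4 × 10⁻⁴.

Could five months in formalin lower the signal? It would have to dissolve or transform a substantial share of the cores. Leaching is a concern when tissue sits for years in fixative that has turned acidic, but this formalin is fresh, buffered and cold. Ferrihydrite is extremely insoluble near neutral pH, and the cores sit inside protein shells that fixation cross-links into the tissue. Loosely bound iron may wash out, but it carries no remanence, so storage should have little effect on a rough estimate.

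Her pellets should therefore average (4 × 10⁻⁴) × 1 A m²/kg, or **about 4 × 10⁻⁴ A m² per kilogram of dry tissue**.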